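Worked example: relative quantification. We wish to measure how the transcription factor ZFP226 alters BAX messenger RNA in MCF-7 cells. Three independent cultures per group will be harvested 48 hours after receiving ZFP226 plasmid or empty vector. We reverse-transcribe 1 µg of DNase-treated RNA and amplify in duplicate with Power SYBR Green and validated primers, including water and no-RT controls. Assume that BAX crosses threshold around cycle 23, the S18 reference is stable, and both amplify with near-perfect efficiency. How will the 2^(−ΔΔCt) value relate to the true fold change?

With near-perfect efficiency, the product doubles each cycle, so crossing threshold one cycle earlier means twice as much starting template. For each culture, we average the duplicates and calculate ΔCt = Ct(BAX) − Ct(S18), which corrects for differences in cDNA input. Subtracting the mean empty-vector ΔCt from the mean ZFP226 ΔCt gives ΔΔCt.

SYBR Green reports any double-stranded DNA, so could primer dimers or other products distort these values? They would have to supply a substantial share of the fluorescence when BAX crosses threshold. Validated primers give a single specific product, and any dimers typically appear only after roughly 33 to 35 cycles, mainly where template is scarce. A ten-cycle gap corresponds to roughly a thousandfold difference in signal, which is negligible at cycle 23. DNase treatment removes genomic template, and the water and no-RT controls would reveal any meaningful background.

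Suppose, for illustration, that S18 crosses at cycle 16 in both groups, while BAX crosses at 23 with empty vector and 22 with ZFP226. The ΔCt values are 7 and 6, so ΔΔCt is −1 and 2^(−ΔΔCt) is 2, a doubling of BAX messenger RNA. Statistical comparisons use the three independent ΔCt values per group.

The 2^(−ΔΔCt) value will therefore closely match the true fold change in BAX messenger RNA relative to empty vector, within ordinary pipetting and culture-to-culture variation.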